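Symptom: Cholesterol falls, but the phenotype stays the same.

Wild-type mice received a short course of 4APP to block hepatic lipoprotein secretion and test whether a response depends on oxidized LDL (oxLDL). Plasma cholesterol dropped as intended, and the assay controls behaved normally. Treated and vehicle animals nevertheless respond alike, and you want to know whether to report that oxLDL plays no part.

Possible cause: Exposure to oxLDL never dropped. It scales with LDL concentration multiplied by oxidation per unit of LDL, and the second can nearly double while the first halves. Evidence for this is limited, so check your own animals.

Remedy: Collect plasma with EDTA and antioxidants, then compare equal volumes by E06 immunoassay for oxidized phospholipids. Require a decrease per mL that exceeds assay noise and variation among controls. If there is none, curb oxidation too, for example with Nox2-deficient mice, comparing drug with vehicle within each genotype. Withhold your conclusion until oxLDL has fallen.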